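Can a solvent be trusted merely to dissolve things? Drug candidates are often delivered in DMSO. The RNA-cutting enzyme RNase P tolerates plenty of it with a simplified substrate in high salt, yet a few percent inhibits it with a more natural substrate in lower salt, possibly by unsettling the RNA. When a helper far outnumbers the molecules under study, even its feeble interactions count.

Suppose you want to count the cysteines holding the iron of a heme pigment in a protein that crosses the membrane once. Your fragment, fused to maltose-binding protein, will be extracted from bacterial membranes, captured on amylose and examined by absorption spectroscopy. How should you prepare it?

Extraction requires detergent, which, like DMSO, is added in excess to keep something dissolved. Here the damage is harder to spot than a slow enzyme, because the heme can stay bound while losing a ligand. A fragment with two cysteine ligands in Triton X-100 can appear to have one in dodecyl maltoside. The evidence is slim, and some fragments tolerate both.

Compare detergents before counting. Extract half the membranes in 1% fresh Triton and purify in 0.1%. For the rest, use 2% dodecyl maltoside, then 0.2%. Bands near 370 and 450 nm suggest two cysteines, whereas a lone band near 385 nm suggests one. If the spectra disagree, continue in the detergent that preserves both bands, and report both results.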